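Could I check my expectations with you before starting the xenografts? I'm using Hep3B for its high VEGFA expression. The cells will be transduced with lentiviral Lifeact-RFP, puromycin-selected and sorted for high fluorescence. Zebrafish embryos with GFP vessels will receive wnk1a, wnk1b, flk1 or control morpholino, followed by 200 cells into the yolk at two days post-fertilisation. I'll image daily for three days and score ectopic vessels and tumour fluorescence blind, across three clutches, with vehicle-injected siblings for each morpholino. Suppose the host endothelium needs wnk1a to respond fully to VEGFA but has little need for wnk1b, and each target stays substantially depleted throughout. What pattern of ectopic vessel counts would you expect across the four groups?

If I imagine these counts misleading me despite good-looking controls, I first work back to the vessels available when the cells go in. Tumour-induced sprouts arise mainly from the subintestinal plexus, whose own development depends on VEGF signalling. The flk1 and wnk1a morphants could therefore start with a smaller plexus or poorer circulation. Vehicle-injected siblings would all score near zero for ectopic vessels, so that number alone would hide the difference. Their images would reveal a stunted plexus, however, and the effect would push counts in the same direction as a weakened response to the graft. It could exaggerate the reduction, but is unlikely to reorder the groups.

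Then I consider the graft, which vehicle injections cannot test. Could selection and sorting leave cells that secrete too little VEGFA? A pooled population sorted for RFP has no particular reason to lose it, and human VEGFA activates zebrafish receptors. Two hundred cells near the plexus should provide a useful local source, and a failure large enough to flatten the comparison would be obvious in the control morphants. The morpholinos target host transcripts, so all four groups begin with essentially the same stimulus. Fading knockdown by five days would ordinarily concern me, but your premise of sustained depletion removes that explanation.

I would expect the most ectopic vessels with the control morpholino, about the same number with wnk1b, clearly fewer with wnk1a, and probably the fewest with flk1. Losing the receptor should block the response more directly than losing a kinase needed for its full strength, although those two groups may overlap, and residual signalling means neither need reach zero. The gap between the high and low pairs should become clearer over the three days, while vehicle-injected siblings show few or no ectopic vessels. Tumour fluorescence may separate less sharply, because such small grafts can survive largely by diffusion.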